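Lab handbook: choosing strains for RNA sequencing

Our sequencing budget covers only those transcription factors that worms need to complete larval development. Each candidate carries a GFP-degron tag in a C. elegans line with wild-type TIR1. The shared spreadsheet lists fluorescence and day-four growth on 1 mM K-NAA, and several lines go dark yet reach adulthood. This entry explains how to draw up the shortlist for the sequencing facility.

Most people would first strike off the dark, healthy lines, but that can discard essential factors.

1. Retest them separately on 4 mM IAA and 4 mM K-NAA. One auxin can arrest worms that the other spares, and fading GFP cannot predict which.
2. Include matched ethanol plates, plain plates and the TIR1-only parent throughout, to expose toxicity.
3. Shortlist lines that reproducibly arrest on either auxin with healthy controls, because one suffices.
4. Drop lines only after normal development and verified depletion on both, since anything less leaves the requirement open.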